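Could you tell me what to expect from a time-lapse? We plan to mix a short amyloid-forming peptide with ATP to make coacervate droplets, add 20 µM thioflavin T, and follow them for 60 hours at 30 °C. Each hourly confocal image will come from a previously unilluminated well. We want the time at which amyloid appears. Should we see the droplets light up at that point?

Bleaching would be most people's first thought, but using a new well for every image prevents it from accumulating.

I'd look harder at the fact that your indicator may be on before the event begins. A signal with another source needn't track the change of interest, so its presence can date the event too early, while waiting for more of it can date the event late or never.

Your droplets may well glow immediately, probably because a viscous interior hinders the dye's rotation. Condensates of a prion-like protein can then keep the same apparent brightness and round outline while amyloid forms in the sample. That behaviour is unexplained, so for peptide coacervates it is only a suspicion. Yours might brighten, but an uneventful film could wrongly persuade you that the peptide never assembles.

To settle it, run the same mixture in a sealed plate at 30 °C, recording bulk fluorescence every 15 minutes from mixing (excitation 440 nm, emission 485 nm). Subtract a blank of buffer, ATP and dye. If there is a sustained rise, take the time at which it is halfway from the fresh value to the plateau, and repeat with independent preparations. Use the images for timing only if they agree with that curve. Whatever the droplets look like, call conversion when the bulk rise comes with new, unbranched fibrils in negative-stain electron micrographs.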